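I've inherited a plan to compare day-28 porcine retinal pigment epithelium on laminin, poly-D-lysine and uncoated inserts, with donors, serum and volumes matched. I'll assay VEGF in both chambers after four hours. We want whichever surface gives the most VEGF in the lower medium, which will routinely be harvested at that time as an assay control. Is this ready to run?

There's a layer between the cells and my sample, and the wait is short, so what I recover could understate what they release. Coatings may withhold some basal VEGF, and polarized cultures can look flat or backward at four hours. For a polarity ranking, I'd need to localize a membrane marker such as BEST1.

But we're choosing by what ends up in the tube at four hours, which is exactly what I'm measuring. Any VEGF left in a coating would be missing from the routine harvest too. The plan is ready, and I'll pick the surface with the highest lower-chamber yield across donors.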